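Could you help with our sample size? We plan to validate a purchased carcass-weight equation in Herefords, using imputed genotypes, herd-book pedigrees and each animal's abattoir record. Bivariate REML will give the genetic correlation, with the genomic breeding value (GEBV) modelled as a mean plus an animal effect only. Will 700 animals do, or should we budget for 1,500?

Before counting animals, notice that your model declares one source of variation to be absent. If it exists, the remaining terms absorb it, however large the sample. When fluorescent proteins refold, some returning glow probably comes from immature molecules maturing, and calling it all folding distorts the folding rate.

Your animal effect would likewise swallow imputation and pedigree noise. GEBV heritability, theoretically one, can be estimated as low as 0.4. At 0.5, accuracy should shrink by about 30%, while ignoring a positive residual covariance should inflate it. More cattle could buy you a precise wrong answer.

Fit the first 700 GEBVs alone, with a residual. Then run the joint model, estimating both residual variances and their covariance, and starting the GEBV residual at 5% or more of its variance. Use that model's standard error to decide how many animals to add.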